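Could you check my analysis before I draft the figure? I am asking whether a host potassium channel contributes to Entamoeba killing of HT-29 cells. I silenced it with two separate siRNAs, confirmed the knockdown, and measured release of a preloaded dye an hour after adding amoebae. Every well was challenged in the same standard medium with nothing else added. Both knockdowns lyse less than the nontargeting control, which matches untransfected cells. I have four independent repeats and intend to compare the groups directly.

Your direct comparison is appropriate. Potassium efflux experiments need more elaborate treatment when protection is produced by adding tens of millimolar KCl. The NaCl or choline chloride used for comparison can then protect as well, masking selectivity unless you titrate each salt and compare half-inhibitory concentrations. Your wells all contained the same unsupplemented medium, so that difficulty cannot arise.

I would proceed as follows.

1. Calculate specific lysis for each group as 100 × (release with amoebae − spontaneous release)/(detergent maximum − spontaneous release). Use each group's own background and maximum, since transfection can change cell number or dye loading.
2. Average the technical wells within each repeat, leaving four independent values per group.
3. Compare each siRNA with the nontargeting control, treating repeat as a block and adjusting for the two comparisons.
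4. Plot the individual repeats, with the differences and their confidence intervals.

If both reductions hold up, conclude that the host channel contributes to killing. To add that potassium leaves before the cells rupture, you would need a time course of potassium loss.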